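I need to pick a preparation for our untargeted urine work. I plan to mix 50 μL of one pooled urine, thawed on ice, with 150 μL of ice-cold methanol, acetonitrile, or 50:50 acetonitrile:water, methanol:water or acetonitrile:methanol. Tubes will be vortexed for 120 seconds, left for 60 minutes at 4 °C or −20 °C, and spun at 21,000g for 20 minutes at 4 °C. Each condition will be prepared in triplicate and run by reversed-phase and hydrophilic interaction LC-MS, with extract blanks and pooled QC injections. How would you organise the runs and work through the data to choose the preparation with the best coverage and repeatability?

Five solvents at two temperatures in triplicate give 30 extracts, which is manageable in one batch per column and polarity. Could the hour's hold distort the profile? Urine has little enzyme activity, cold solvent slows most reactions, and every tube waits equally long. Any solvent-dependent precipitation is part of what you are comparing, so I would keep the hold.

Prepare the tubes in random order, with blanks for each solvent, and make the QC from all the urine extracts. Run blanks, condition the column with about ten QCs, then inject the extracts in three randomised blocks, each containing one replicate of every condition, with a QC every five or six injections.

Process each column and polarity separately, aligning all conditions together. Correct drift using the QCs, group adducts and isotopes, and count features present in all three replicates at five or more times their blank. Avoid total-signal normalisation, since the urine input is identical and it would hide recovery differences.

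For each condition, tabulate feature count, median CV, the number of features with CV below 20%, and coverage of annotated metabolite classes. Score peak shape too, since organic-rich extracts can broaden early reversed-phase peaks and watery ones can do likewise in HILIC. Triplicate CVs are rough, so treat small differences as ties.

Choose the preparation giving the most repeatable, well-shaped features across both columns, and break ties on convenience.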